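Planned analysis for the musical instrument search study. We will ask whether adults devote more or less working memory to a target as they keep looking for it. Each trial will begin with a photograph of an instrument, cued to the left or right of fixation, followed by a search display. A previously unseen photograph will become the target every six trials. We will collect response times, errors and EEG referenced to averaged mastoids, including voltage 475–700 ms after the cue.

Cue-locked voltages arise from overlapping neural sources whose activity adds together at each electrode. An upward shift can therefore come from a weakening negative wave or a strengthening positive one. When adults look for the same photographed object on successive trials, the late voltage is generally below zero and becomes less negative. Over those trials they get faster, make fewer mistakes and show less contralateral delay activity (CDA), an index of visual working memory storage. The conventional interpretation, in which a more positive late positive component (LPC) means greater load or anticipated effort, is thus unsafe for our cues.

**Preparation.** We will correct each epoch to a 200 ms pre-cue baseline. Every measure will be computed per participant for presentations 1, 2, 3–4 and 5–6.

**Inspection.** Before naming any component, we will examine polarity at Fz, Cz and Pz and plot scalp maps for each stimulus type. We will state whether the late waveform resembles the usual LPC.

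**Window scores.** We will extract three mean voltages: the N2 at 200–250 ms at Cz, the N400 at 350–450 ms, and the late window at 475–700 ms at Cz. Each will be compared across presentations on its own, because the N400 also changes with repetition and is most negative for a new photograph.

**Primary outcomes.** Our memory question will be answered by response time, accuracy and CDA. We will define CDA as mean voltage contralateral to the cued instrument minus mean voltage ipsilateral to it, at PO7/8 and P7/8, between 300 and 1000 ms. A difference closer to zero will indicate less storage.

**Reporting.** We expect the late voltage to rise while performance improves and CDA diminishes. Given that outcome, we will report the rise in microvolts under the heading "Voltage at 475–700 ms" and conclude from behaviour and CDA that repeated search draws less on working memory.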